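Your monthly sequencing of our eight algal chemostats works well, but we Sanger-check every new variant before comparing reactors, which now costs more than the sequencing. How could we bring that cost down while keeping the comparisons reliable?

I'd stop Sanger-checking every variant and confirm only those that are doubtful or that a conclusion depends on. The monthly series already provides much of the validation, and Sanger is a poor check below about 15 to 20% frequency anyway.

1. Use your existing Sanger results to set the rules. Sort past calls by depth, frequency, variant type and sequence context, and stop routinely checking classes that almost always confirm.
2. Accept calls that pass those filters and recur in the same reactor in a later month. Reasonable starting thresholds are 30x depth, 10% frequency and five supporting reads spread over both strands. Newer calls can stay provisional until the next run.
3. Mask repeats, ancestral variants and sites that show low level noise across reactors. Systematic errors recur too, and they make reactors look falsely alike.
4. Once a variant is accepted anywhere, extract its read counts from every reactor and month. Compare those frequencies, so that a call just under threshold isn't treated as absent.
5. If you compare reactors by overlap in mutated genes, run it with and without variants seen in only one month, dropping them before grouping by gene. Whether errors or real but short-lived, they can pass a frequency cutoff, and those unique to one reactor make it look less like the others. Base claims about lasting change on the recurring set, but check whether restoring high frequency calls from the latest month changes the result.
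6. Keep Sanger for variants behind key claims, awkward indels and identical mutations appearing in several reactors. For the last group, use a fresh extraction and check for other shared variants, which would suggest cross-contamination.
7. Check a random 5 to 10% of accepted calls to track the error rate. No failures in 60 checks puts it below about 5%, with 95% confidence.

Before switching, rerun a past comparison using both the Sanger-confirmed set and the set these rules would have accepted. If the conclusions agree, you can drop the blanket checking, and if they don't, find which class causes the difference and tighten its filter if those calls are errors.

Should dozens of sites still need confirmation, batch them quarterly as pooled, barcoded amplicons, which also gives much better frequency estimates. If rare variants matter most, duplicate libraries from independent extractions are a better use of the money. Either way, freeze a spare pellet at every sampling so anything can be checked later.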